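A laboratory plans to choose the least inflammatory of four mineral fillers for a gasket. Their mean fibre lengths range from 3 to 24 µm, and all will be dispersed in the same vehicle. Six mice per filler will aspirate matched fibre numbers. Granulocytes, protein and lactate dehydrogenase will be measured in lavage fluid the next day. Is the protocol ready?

All three measurements depend on a single collection step. Whatever that step fails to gather is absent from every later assay, so agreement among them offers little protection. A survey of marine bacteria caught on a filter has this weakness: the smallest pass through, and every analysis of the catch underrepresents them.

Here the catch is whatever saline can bring out of the airspaces. With long mineral fibres, granulocyte counts can understate inflammation enough to reverse the order, and protein and lactate dehydrogenase can miss the damage too. Poor washout from congested regions is a possible, untested explanation. The laboratory could therefore select a damaging filler as its mildest.

The protocol needs a tissue arm before it runs. Allocate histology mice to each filler and to vehicle, short-fibre and long-fibre controls, with the same doses and timing. Instil their unlavaged lungs with 10% formalin, stain 4 µm sections of every lobe with haematoxylin and eosin, and score them coded. If the long-fibre control registers only in tissue, distrust the lavage ranking. Describe a filler as weakly inflammatory only when both readouts are low.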